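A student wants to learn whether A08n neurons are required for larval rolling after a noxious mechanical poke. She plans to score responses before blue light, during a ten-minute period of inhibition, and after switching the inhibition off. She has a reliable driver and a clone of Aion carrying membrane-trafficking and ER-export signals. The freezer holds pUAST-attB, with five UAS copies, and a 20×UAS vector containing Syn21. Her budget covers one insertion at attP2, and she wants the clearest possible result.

**Question 1. Which construct should she make, and why?**

She should use pUAST-attB without Syn21. The strongest vector seems to promise the largest effect, but the added signals already bring more channel to the surface. In larval nociceptive interneurons, this opsin can depress responses without illumination when expressed from 20×UAS, while 5×UAS supplies enough for silencing. A depressed starting response would leave less to inhibit and spoil her comparison. Leaving out Syn21 is a precaution. She should not expect help from Kv2.1 soma targeting, whose mammalian benefit does not reliably transfer. With money for two lines, she could compare both strengths at attP2.

**Question 2. What must she measure first, and how should she act on it?**

She must poke dark-reared, retinal-fed larvae that have never received activating light and compare their rolling with parental and no-retinal controls. Showing inhibition is no substitute, since an already impaired larva can become less responsive still. An abnormal baseline calls for excluding light leaks and then lowering expression. Only a normal baseline with inadequate silencing justifies raising it. Dark conductance, stray light and cellular stress are possible causes of the defect, but none is established. The evidence is limited to one opsin and circuit, so her own controls decide.

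**Question 3. How should she illuminate the larvae and decide that the line is usable?**

She should begin with 30 seconds of 460 nm light at 0.08 mW/cm². Dim light works because the channels close slowly and accumulate in the open state. The open fraction then declines roughly as exp(−t/τ). With τ near 15 minutes, about half remain open at ten minutes. She should confirm behavioural inhibition over that period in one group and test an immediate reset, using 595 nm at 7 mW/cm², in another. A usable line starts like controls, rolls clearly less throughout the interval, and recovers after reset. Some rolling will remain.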